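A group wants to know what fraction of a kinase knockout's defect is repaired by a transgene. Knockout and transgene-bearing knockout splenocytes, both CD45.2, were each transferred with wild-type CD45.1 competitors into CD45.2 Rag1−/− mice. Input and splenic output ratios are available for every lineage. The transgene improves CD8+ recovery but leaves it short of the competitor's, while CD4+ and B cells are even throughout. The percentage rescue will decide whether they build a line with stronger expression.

The usual calculation defines full rescue as keeping pace with the competitor, which even healthy CD45.2 CD8+ cells may fail to do. They can trail two- to tenfold in these hosts with other lineages unaffected, so complete rescue can look partial.

To derive the right target, write each mouse's CD8+ CD45.2/CD45.1 ratio as output = input × background effect × gene effect, assuming that the effects multiply. Then L = log2(output/input) = B + G, where B and G are the log2 effects.

The knockout group has mean K = B + G(knockout), and the transgenic group has mean T = B + G(transgenic). Their difference gives the improvement, but the original defect remains unknown without B.

Repeat both transfers alongside wild-type CD45.2 littermate cells, matching competitors, hosts, sex, dose and timing. This third group has G = 0, so its mean is W = B. On the log scale, it follows that:

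Percentage rescue = 100 × (T − K)/(W − K).

First confirm that W − K is clearly positive. Then judge the need for another line from T − W and its confidence interval. B is variable and little studied, so measure it in each experiment.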